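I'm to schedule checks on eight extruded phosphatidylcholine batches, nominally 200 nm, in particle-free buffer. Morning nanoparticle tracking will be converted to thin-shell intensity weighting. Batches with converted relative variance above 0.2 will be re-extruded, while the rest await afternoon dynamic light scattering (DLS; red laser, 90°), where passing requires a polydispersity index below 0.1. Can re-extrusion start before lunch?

Background particles could condemn a good batch, but the buffer is clean.

I would be acting on a width calculated after reweighting, and weights that discount both extremes can shrink a spread. That is probably why converted vesicle variances typically fall about 40% below the DLS index. To mislead me, though, a low value has to be taken as proof of uniformity.

Here only high values trigger anything. A batch that exceeds 0.2 on a measure that reads low would fail DLS anyway, and one that the conversion flatters still faces DLS. Cross-checking uniformity would call for the native number-weighted distribution, but these early rejections are sound as planned. I'll convert, pull everything above 0.2, and book the extruder for late morning.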